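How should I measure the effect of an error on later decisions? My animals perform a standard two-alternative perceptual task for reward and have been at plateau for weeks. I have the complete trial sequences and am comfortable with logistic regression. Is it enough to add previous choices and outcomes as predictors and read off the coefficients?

In trained animals, a disproportionate share of errors often comes from brief episodes of choosing one side regardless of the stimulus. Mixing these with attentive trials can flip your coefficient from "switch" to "repeat", so make a state-separated fit your main result.

Use a GLM-HMM (hidden Markov states, each with a logistic choice model) with stimulus and bias inputs. For each animal, choose among one to four states by held-out session likelihood, using multiple starts. Engaged states have steep psychometric functions and rarely miss easy trials. Start with a 0.8 posterior cutoff.

Within each class, regress rightward choice on session intercepts, stimulus, and seven lags of correct and incorrect choices, coded +1 for right, −1 for left and zero when inapplicable. Lags must refer to the unfiltered sequence. Negative error coefficients mean switching.

Two plots reveal contamination: error coefficients stay positive and level across lags, and repeat probability rises with error-run length. If neither happens and one state predicts equally well, pool.

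Reversal has only limited evidence behind it, so never tune states to obtain it. Compare against history-free, state-switching simulations passed through your whole pipeline.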